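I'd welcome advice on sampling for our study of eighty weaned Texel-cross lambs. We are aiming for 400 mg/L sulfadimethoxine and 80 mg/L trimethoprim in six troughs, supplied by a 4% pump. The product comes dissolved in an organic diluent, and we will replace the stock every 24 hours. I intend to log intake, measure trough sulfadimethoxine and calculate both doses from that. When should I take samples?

Sample before each replacement and around 1, 4, 8 and 12 hours after, but above all, have trimethoprim measured too. Your troughs could hold nearly the full sulfadimethoxine target and only about a twentieth of the trimethoprim. This can happen on the first day, despite the diluent, with stock that looks perfectly mixed. Evidence beyond a single product and water system is lacking here, so treat that size as a warning only.

Your stock needs 80/0.04 = 2,000 mg/L trimethoprim, well above its solubility in plain water. Before treatment, hold a batch for 24 hours in the shed, made with shed water, and assay it.

At every sampling time, test the stock and near, middle and far troughs for both drugs. Divide the trough results by 400 and 80 respectively. Should trimethoprim keep lagging, try a 10% pump with 800 mg/L trimethoprim stock, or another formulation, and retest.

Obtain each daily mg/kg dose from Σ(measured mg/L × interval L/kg). Look for deposits daily, flush at the end, and continue sampling for at least three days. Finally, check plasma before crediting trimethoprim with any benefit, since little oral trimethoprim reaches the blood of weaned lambs.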